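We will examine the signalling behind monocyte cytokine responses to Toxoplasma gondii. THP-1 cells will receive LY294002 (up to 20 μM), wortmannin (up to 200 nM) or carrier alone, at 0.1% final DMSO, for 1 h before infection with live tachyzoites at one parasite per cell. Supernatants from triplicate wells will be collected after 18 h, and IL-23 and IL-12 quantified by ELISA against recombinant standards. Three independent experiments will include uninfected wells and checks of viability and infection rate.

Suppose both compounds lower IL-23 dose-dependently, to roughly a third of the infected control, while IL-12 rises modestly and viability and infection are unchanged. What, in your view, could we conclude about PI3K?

The first thing to consider is whether something other than PI3K inhibition could give this pattern. DMSO can alter cytokine secretion, but 0.1% is a low concentration, and it is the same in your carrier control and at every inhibitor dose. Any solvent effect is therefore already in the baseline and cannot explain a graded fall to a third of it. Unchanged viability and infection, together with rising IL-12, also argue against sick cells, reduced parasite entry or a general failure of secretion.

Off-target activity deserves more thought. LY294002 also affects mTOR, CK2 and BET bromodomains in this range, and wortmannin can begin to affect other kinases at your top dose. However, the compounds are chemically unrelated, their secondary targets only partly overlap, and these doses are appropriate for PI3K. To change the interpretation, other targets would have to reproduce both the IL-23 fall and the IL-12 rise with both drugs, which is much less likely than action on their shared main target. Wortmannin decays quickly in medium, but it binds covalently, so your pretreatment can inhibit early signalling, and later recovery would tend to understate its effect.

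You could reasonably conclude that PI3K activity promotes IL-23 production and modestly restrains IL-12 production in T. gondii-infected THP-1 cells. Since the cytokines share p40, their divergence suggests differential control of p19 and p35, assuming your ELISAs measure the IL-23 heterodimer and IL-12 p70. I would describe this as good pharmacological evidence that much of the IL-23 response depends on PI3K. It does not identify the isoform or show that the regulation is direct, and the remaining third could reflect either incomplete inhibition or another pathway.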